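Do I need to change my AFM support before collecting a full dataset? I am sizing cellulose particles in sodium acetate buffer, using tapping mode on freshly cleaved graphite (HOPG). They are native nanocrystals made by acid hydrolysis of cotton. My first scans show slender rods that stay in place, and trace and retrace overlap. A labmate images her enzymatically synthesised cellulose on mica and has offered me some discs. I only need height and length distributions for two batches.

Best answer: Stay with graphite.

Your labmate has a good reason for her choice if she works with p-nitrophenyl-labelled cello-oligomer sheets. Those short-chain cellulose II assemblies appear as rigid sheets on mica, but on graphite they tend to appear as soft, round features that the tip tracks poorly. Their height still looks about right, so it is easy to trust outlines that cannot be analysed reliably.

Your particles came from acid hydrolysis of cotton. They are native crystals cut out of existing fibres, and graphite is an established support for imaging them in liquid. The concern about synthetic sheets gives you no reason to switch, and your stable rods and matching scan directions are what you would hope to see.

Prepare both batches identically and keep the tapping force low. Level each image against bare graphite, avoiding step edges. Pick isolated rods, measure height from profiles across them, and measure length along their long axes. Sample several fields per batch, rescan occasionally to check that nothing has moved, and report the support and buffer with your distributions.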